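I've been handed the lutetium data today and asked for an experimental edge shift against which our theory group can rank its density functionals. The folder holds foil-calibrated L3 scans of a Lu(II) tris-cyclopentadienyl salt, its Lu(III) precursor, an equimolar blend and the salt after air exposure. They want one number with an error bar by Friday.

Lutetium's 4f shell is already full, so this salt is 4f¹⁴5d¹ and I expect a shift of only about 2 eV. Partial oxidation could shrink that without producing a separate peak. If I just subtract maxima, I might reward the wrong functional, and I can't use the shift to vouch for itself.

I need evidence from the edge's shape. I'll normalize everything and take second derivatives on one grid, with uniform smoothing just sufficient to make the precursor's shoulder repeat. That shoulder should give an extra minimum 2–3 eV below the absorption maximum, diminished in the blend and gone after reduction. I'll accept salt scans only where it's missing and both references show it at similar noise, watching for ingrowth late in the run.

Then I'll find the maxima from dμ/dE = 0, subtract them and estimate uncertainty from repeats and calibration. The air-exposed peak should sit at the trivalent position, even if no shoulder appears.

My note will say "predominantly divalent." Without a mixture series, my error bar can't cover undetected Lu(III).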